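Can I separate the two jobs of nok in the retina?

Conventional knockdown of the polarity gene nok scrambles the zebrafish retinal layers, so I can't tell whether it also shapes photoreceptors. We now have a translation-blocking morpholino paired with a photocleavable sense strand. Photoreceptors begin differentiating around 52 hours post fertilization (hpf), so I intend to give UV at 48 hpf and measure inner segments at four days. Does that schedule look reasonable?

Move the UV to about 30 hpf. Light only frees the morpholino. It must then bind its message, and the Nok protein already present has to decay. Together these can take nearly a day. With your four-hour lead, or even ten hours, the cells could look normal although they need the gene.

Calculate uncaging time as event onset minus lead time, starting with 52 − 22 = 30 hpf. The layers have yet to form at that age, but leftover protein probably supports them for a while.

Try 24, 30, 36 and 42 hpf, and adopt the latest time that gives a robust phenotype with intact layering. Confirm that irradiation at 5 hpf reproduces your conventional knockdown, and raise injected, unirradiated siblings until fixation to reveal leakage. Count photoreceptors before interpreting their shape, since knockdown can also reduce their number.

The 22-hour figure rests on thin evidence, and a short-lived protein may need much less. Stain for Nok at 52 hpf before you believe a negative result.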